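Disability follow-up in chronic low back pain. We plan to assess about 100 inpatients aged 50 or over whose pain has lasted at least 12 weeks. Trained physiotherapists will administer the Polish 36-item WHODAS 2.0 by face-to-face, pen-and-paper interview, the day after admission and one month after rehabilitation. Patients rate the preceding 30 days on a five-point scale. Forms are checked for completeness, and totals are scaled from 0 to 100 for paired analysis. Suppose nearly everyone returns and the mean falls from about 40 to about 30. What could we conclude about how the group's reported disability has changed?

I want to check first that the two scores describe comparable periods. The day after admission, the preceding 30 days were spent almost entirely at home. One month after rehabilitation, they were again spent essentially at home. So neither window is dominated by ward life, where housework and social participation would be hard to rate. The language and interview format also match, and near-complete return leaves little room for selective dropout. I would just keep the handling of work items consistent within each person, since many will be retired.

Next I wonder whether the interviewer or the day could swamp the change. If individual differences had a standard deviation of roughly 15 points, the standard error for 100 pairs would be about 1.5, giving a 95% interval of roughly 7 to 13 for the fall. Random noise would have to be over three times that large to obscure it, and it does not favour improvement. A systematic interviewer shift would not average out, but explaining ten points would take about 0.4 of a response category on every item, in the same direction. With trained staff reading fixed questions, that seems unlikely, although a wish to please the therapist might contribute a little.

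The remaining asymmetry is that people tend to be admitted during a bad spell, so some would improve anyway. That could account for a meaningful share of the fall, but it bears on why their scores changed, and the question is whether they did.

I would conclude that the group's mean reported disability fell by about ten points, a quarter of its starting score, between the month before admission and the month after rehabilitation. I would report the paired confidence interval, without claiming that every patient improved, that the gain will last, or that rehabilitation caused all of it.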